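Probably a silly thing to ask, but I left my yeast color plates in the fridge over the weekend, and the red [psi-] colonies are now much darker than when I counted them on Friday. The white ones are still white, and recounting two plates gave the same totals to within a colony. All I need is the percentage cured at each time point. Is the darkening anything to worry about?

No, the darkening is normal, and Friday's counts stand. The red pigment that [psi-] cells accumulate because of their blocked adenine pathway keeps deepening in the cold, while [PSI+] colonies make little of it and stay pale. Many people deliberately refrigerate their plates for a day or more before scoring for exactly this reason. Your whites stayed white and your recounts agree, so there is no need to redo the rest.

For each time point, divide the number of fully red colonies by the total and multiply by 100. A few conventions keep the curve comparable between experiments:

- Treat any red and white sectored colonies the same way throughout. They are usually counted as [PSI+], because the founding cell still carried the prion when it was plated.
- Record the total alongside each percentage. With 200 to 300 colonies, the standard error is about three percentage points near the middle of the curve, so a difference of one colony is negligible.
- Give future plates a consistent schedule, such as three to five days at 30 degrees followed by two days in the fridge, which also makes pink easier to tell from red.

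If you want pictures for a figure or your notebook, take them now while the contrast is at its best, using the same lighting and background for every plate.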